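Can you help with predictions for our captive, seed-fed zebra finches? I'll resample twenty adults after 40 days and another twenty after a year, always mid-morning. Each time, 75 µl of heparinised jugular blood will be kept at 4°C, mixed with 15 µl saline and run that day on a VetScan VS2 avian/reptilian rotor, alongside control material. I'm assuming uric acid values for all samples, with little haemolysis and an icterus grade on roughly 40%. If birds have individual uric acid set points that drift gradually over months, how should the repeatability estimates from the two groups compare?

Let's split each reading into a bird's current set point, short-term fluctuation from things like feeding, and measurement error. Repeatability is the share of the total variance that persists within birds between the two samples. If set points drift gradually, most of that component survives 40 days and less survives a year.

Before trusting that, we should consider the icterus grades. Birds make little bilirubin, and yellow plasma in seed-fed finches is most likely due to dietary carotenoids. Could stable differences in colour masquerade as stable differences in uric acid? The pigment would have to shift readings by a good fraction of the spread between birds. Carotenoids absorb mainly in the blue, the analyser corrects using more than one wavelength, and it suppresses individual results when it judges interference excessive. Since we are getting values for every sample, a grade alone is weak evidence of bias, and any residual error is probably small beside biological variation. Plotting uric acid against grade is an easy check.

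We should also consider the saline. It dilutes whole blood by a factor of 1.2, but plasma by somewhat more, depending on haematocrit. With haematocrits of 45–55%, the plasma factor runs from about 1.36 to 1.44. That matters for absolute concentrations, but a few percent of variation between birds should barely move repeatability, and it applies to both groups.

So we should expect higher repeatability at 40 days and lower repeatability at a year, approaching zero if the drift has erased the original ranking. Even the 40-day value may be moderate, because uric acid responds to recent meals. With twenty birds per group, each estimate has a rough standard error of 0.2, so the predicted ordering is clear but the confidence intervals may well overlap.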